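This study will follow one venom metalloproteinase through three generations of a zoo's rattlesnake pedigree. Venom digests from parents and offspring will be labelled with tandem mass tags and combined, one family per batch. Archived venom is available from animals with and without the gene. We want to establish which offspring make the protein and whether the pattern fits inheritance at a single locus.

Every batch will include known gene-negative venoms and a positive. Noncarriers can yield a metalloproteinase's unique peptides even in separate runs, where patchy coverage and trace abundance suggest absence. In mixed tagged batches they can show nearly every detected peptide, so neither coverage nor two hits identifies carriers.

We will divide each offspring's peptide intensities by those of its batch's negatives. Positives typically run about ninefold higher, but only two- to threefold for weak peptides or some batches. We will fit inheritance models after confirming representative and ambiguous calls by DNA.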